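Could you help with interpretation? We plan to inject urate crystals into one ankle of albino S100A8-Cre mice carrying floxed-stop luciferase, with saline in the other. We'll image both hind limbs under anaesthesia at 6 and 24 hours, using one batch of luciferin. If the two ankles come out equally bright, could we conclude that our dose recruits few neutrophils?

Most people would first ask whether pigment was absorbing the light, but your mice are albino.

I'm more concerned that the structure you want lies under a covering that may produce the same signal. An instrument outside adds the two together. If the covering contributes a large and unsteady amount, even a substantial change beneath it may go undetected.

Your joint is wrapped in thinly furred skin, next to a bare footpad, and exposed skin in this line glows without any stimulus. That's probably why the driver fails to distinguish inflamed from healthy eyes reliably in live mice with neutrophil-rich uveitis, although the inflamed eyes glow once removed. For ankles this is only a suspicion, but the error would be towards a false negative, and you might raise a dose that was already working.

So equal brightness wouldn't support your conclusion until you've shown that the driver gives contrast in the intact limb. In the eye, the broader LysM-Cre is the better choice, and I'd pilot it beside your line, as the ranking may differ in joints. Image at baseline and both later times. At each session, divide the difference between ankles by the flux from a fixed patch of fur. A usable line should give values above baseline and saline-only animals, in step with neutrophil counts by flow cytometry. If the ankles match despite an influx, image the dissected joints without skin. A difference seen only there would suggest masking, and you should proceed only with a driver that reveals it in the living mouse.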